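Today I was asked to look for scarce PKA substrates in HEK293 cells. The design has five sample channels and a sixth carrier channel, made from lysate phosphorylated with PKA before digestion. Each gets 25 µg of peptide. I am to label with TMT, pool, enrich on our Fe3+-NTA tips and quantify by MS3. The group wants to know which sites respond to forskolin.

Most people would reach for the label-free buffer, 6% acetic acid, and trust the carrier to supply sensitivity. But once phosphopeptides carry TMT, that buffer can let them slip past the resin. The carrier might still earn me an identification while my five real channels sink into noise.

So binding comes first. I'll equilibrate and load in 0.5% acetic acid in water, around pH 3. Only afterward will I wash hard, using 1% trifluoroacetic acid in 80% acetonitrile, then rinse with the dilute acetic acid, elute in 200 mM ammonium dihydrogen phosphate and desalt.

How will I know it worked? Ratios won't tell me, since carrier and samples leak together. Nobody has established that 0.5% is best, either. I'll test both buffers on practice aliquots, spiking equal amounts of TMT-labeled phosphopeptide standards before enrichment in one aliquot and after it in another. The before-to-after area ratio is my recovery.

In the final data, I'll discard peptides whose sample reporters are at noise level or whose carrier-to-sample ratio reaches 100.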